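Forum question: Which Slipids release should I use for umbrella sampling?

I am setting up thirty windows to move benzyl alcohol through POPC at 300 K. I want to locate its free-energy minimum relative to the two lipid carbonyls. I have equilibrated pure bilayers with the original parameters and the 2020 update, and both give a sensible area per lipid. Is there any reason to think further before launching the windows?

Best answer: Most people would take the update for its better headgroup order. However, it levels the two esters, your landmarks, while leaving the area unchanged.

In your pure bilayers, check that the sn-1 ester sits closer to the center than sn-2, beyond block-averaged uncertainty. Then compare each upper-chain hydrogen's order parameter with NMR, watching for spurious gaps above 0.02 between partners on sn-1 C2 or C3. Expect both tests to favor the original. The evidence is narrow, and the expected offset is a structural inference, so repeat windows around the minimum with both releases.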